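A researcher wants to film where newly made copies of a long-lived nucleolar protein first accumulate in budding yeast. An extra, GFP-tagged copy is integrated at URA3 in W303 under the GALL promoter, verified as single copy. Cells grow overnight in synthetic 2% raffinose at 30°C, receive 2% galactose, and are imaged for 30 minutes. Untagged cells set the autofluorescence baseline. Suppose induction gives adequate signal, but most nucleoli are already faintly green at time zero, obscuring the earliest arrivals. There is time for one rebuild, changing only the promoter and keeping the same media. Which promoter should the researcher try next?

Start with the source of the green signal at time zero. W303 strains carrying ade2 can accumulate fluorescent material, but it is vacuolar, and untagged cells already supply the baseline. A nucleolar pattern points to the fusion itself. Because the protein is long-lived and concentrated in a small compartment, even slight overnight transcription can produce a visible pool. The rebuild therefore needs a lower off-state in raffinose while preserving rapid induction.

The tempting choice is GALS, on the reasoning that a weaker promoter must leak less. However, the reputation of these shortened promoters for tightness rests largely on behaviour in glucose, where Mig1 repression and reduced Gal4 levels help to keep them silent. Raffinose largely removes that help. Gal4 occupies its sites, and silence depends on Gal80 masking it.

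This makes the structure of the promoter important. GALL and GALS are truncations of the GAL1 upstream activating region, with part of its array of Gal4 sites removed. Neighbouring sites support activation, but they also allow Gal80 dimers to stabilise one another and repress more completely. Truncation can therefore lower induced output while loosening control in raffinose. GALS keeps that weakness and would also slow the appearance of detectable signal, whereas full-length GAL1 restores the intact array.

Transcription entering from neighbouring sequence at URA3 is another possibility, and it could survive a promoter swap. Such transcripts would usually have long leaders with upstream start codons and translate poorly, making this the less likely explanation. Switching to a copper, methionine or hormone-controlled promoter would require different media or additional components. GAL1 does bring a risk of overloading nucleolar binding sites, but the first arrivals occur before much protein has accumulated.

The researcher should rebuild with the full-length GAL1 promoter. A darker starting nucleolus is likely, though not guaranteed, and induction should be at least as prompt. The one precaution is to base localisation conclusions on the earliest detectable frames, before overexpression can distort them.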